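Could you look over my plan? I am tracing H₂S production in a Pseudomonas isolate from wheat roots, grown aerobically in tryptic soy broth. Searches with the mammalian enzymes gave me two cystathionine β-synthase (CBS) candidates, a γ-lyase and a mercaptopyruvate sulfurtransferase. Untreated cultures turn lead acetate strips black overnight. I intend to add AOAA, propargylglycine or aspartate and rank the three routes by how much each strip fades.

Set the assay up to detect increases, because AOAA may well raise your H₂S. Your CBS candidates could be CysK and CysM, sulfide-consuming cysteine synthases that share the pyridoxal phosphate cofactor AOAA attacks. Their consumption can matter even in rich broth, and an already black control would hide its loss.

1. Assign each candidate to production or consumption from its annotated reaction, then predict each inhibitor's net effect.
2. Compare untreated cultures with 50 μM AOAA, 7.5 mM propargylglycine or 3 mM aspartate.
3. Expose 2% lead acetate strips for about 20 hours, reducing culture volume until controls are light brown. Correct for density, quantify by methylene blue, and titrate active compounds.
4. Delete and complement the candidates. Increases with both AOAA and cysK deletion indicate a sink, especially if combining them adds little.
5. Revisit weak producers with 10 mM cysteine after deleting the dominant one.

Let those controls decide. The precedent is limited to Shewanella oneidensis, CysK inhibition is inferred, and a genuine CBS could give the fading you expect.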